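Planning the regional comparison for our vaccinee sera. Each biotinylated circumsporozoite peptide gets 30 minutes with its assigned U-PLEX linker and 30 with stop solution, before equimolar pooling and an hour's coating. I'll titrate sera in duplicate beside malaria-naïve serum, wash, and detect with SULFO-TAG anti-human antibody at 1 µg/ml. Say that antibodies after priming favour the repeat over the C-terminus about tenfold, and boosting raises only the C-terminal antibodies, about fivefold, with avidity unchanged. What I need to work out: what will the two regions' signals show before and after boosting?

Let's put the antibodies on the board first. After priming we have ten units against the repeat and one against the C-terminus. After boosting we have ten and five. With avidity unchanged, each spot should follow its own antibody concentration, provided that the assay keeps the regions separate and responds proportionally.

Could the peptides end up on each other's spots during pooling? We would then see an apparent repeat boost borrowed from the C-terminus. But each peptide is bound to its linker separately, and the stop solution blocks spare biotin sites before they meet. Exchange during an hour's coating should be far too slight to alter the pattern.

Next, does equimolar coating give equal counts per antibody? It need not, because the repeat offers multiple epitopes and favours binding with both arms. That could move the ratio between spots away from exactly ten. However, each region's response factor should be the same before and after boosting, so it cancels when we calculate that region's fold change.

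Finally, concentrated serum could saturate a spot and compress a fivefold rise. Our titration deals with that, since we can use dilutions where counts are proportional to serum input and clearly above the naïve control, or compare the horizontal positions of the curves.

So after priming we expect a strong repeat signal and a much weaker C-terminal signal. After boosting, the repeat curve stays where it was, while the C-terminal curve reaches the same signal at about fivefold greater dilution. In the linear range, its background-subtracted counts rise about fivefold. With similar response factors, an illustrative 100,000 repeat and 10,000 C-terminal counts would become 100,000 and 50,000. The repeat's lead narrows from roughly tenfold to roughly twofold, and naïve serum stays near background on both spots.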